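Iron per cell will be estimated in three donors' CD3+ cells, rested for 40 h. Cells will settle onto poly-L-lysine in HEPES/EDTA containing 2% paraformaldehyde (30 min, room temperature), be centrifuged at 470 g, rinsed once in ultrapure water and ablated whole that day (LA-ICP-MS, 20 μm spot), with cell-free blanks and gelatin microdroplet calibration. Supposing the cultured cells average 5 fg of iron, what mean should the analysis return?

My first question is whether the iron stays in the cells during preparation. Paraformaldehyde makes membranes leaky, EDTA binds escaping metal, and a water rinse removes diffusible ions. That would ruin a potassium measurement, but iron is held differently. Most is in ferritin, haem proteins and iron-sulfur proteins, which fixation largely traps in place. EDTA is poor at extracting haem iron or ferritin mineral in 30 minutes near neutral pH without a reductant.

How much is vulnerable? Five femtograms is about 90 attomoles, or roughly 450 μM in a 200 fL lymphocyte. A labile pool of a few micromolar is around a percent of that. Even allowing for some damaged iron-sulfur clusters and escaped protein, I would expect a small loss. To halve the result, I would have to lose much of the protein-bound iron, which seems unlikely with fixed cells, a gentle spin, one rinse and same-day analysis. The EDTA also usefully removes loosely adsorbed external iron.

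Then I consider whether the measurement captures one whole cell. A resting T cell is roughly 7 μm across, so a 20 μm spot covers it comfortably even after flattening, provided neighbours are excluded. Iron background matters at femtogram levels, but cell-free blanks account for the slide and coating. Fully ablated gelatin droplets provide a known iron mass in a reasonably similar matrix, so I see no reason for a large calibration bias.

I would expect a mean close to 5 fg per cell, perhaps slightly lower, with roughly 4 to 5 fg being unsurprising. Individual cells and donors will scatter around that, but the preparation should preserve most of the iron being measured.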